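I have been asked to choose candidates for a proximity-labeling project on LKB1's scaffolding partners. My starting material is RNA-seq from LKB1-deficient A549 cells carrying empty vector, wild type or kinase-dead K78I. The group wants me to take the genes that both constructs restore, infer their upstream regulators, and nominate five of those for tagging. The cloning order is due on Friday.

A quick shortlist could send us hunting for scaffolding partners among ordinary downstream targets of the kinase. K78I reportedly has around a tenth of normal activity. It can bring back most transcription, and even anti-PD-1 sensitivity, while appearing null for tumor growth. Its rescue may just mark genes that need little phosphorylation.

So Friday's order should be for D194A, which is inactive and generally gives a knockout-like profile. I need to verify that in our cells, alongside the other lines at equal LKB1 levels. I will also blot phospho-SIK, diluting wild-type lysate into vector lysate to establish detection below 10%.

For clearly LKB1-responsive genes, I will compute (mutant − vector)/(wild type − vector) from log expression. Only genes restored by both mutants will feed the shortlist. Those restored by K78I alone probably need low activity, provided D194A still localizes and binds partners properly.

If the group wants something now, I can offer a list labeled "rescued by a hypomorph," but I would not spend the tagging budget on it.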